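Three species, with one sequence each, can give decisive statistical support for a trickle of ancient interbreeding. Other trios may concur, and the support can still disappear once every species is analyzed, possibly because the sequences blend parental copies. Agreement among similar analyses leaves their common simplification untested, and so makes a verdict look safer than it is.

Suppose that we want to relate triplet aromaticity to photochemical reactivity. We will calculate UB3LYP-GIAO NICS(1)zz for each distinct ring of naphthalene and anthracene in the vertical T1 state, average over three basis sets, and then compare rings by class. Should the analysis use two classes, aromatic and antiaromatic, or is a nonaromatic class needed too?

The three basis sets correspond to the concurring trios, since all of them retain one functional. Averaging leaves its error intact. Here every ring would come out positive, we would drop the nonaromatic class, and the behavior of anthracene's outer rings would be credited to antiaromaticity that CASSCF does not find.

The analogy cannot supply that direction, which is an observed and unexplained property of UB3LYP. It overestimates T1 antiaromaticity in small acenes by approximately 10–30 ppm relative to full π-space CASSCF, even for a nearly pure triplet. Keep three classes, and assign them by CASSCF-GIAO/6-311G(d) with the entire valence π space active, counting values within a few ppm of zero as nonaromatic. Where cost prevents this, replace the extra basis sets with a matching UHF calculation, which tends to deviate the other way. Retain agreed labels, and class rings with modest values of opposite sign as probably nonaromatic.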